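A treatment that disturbs the making of a signal will seem to disturb whatever the signal represents.

Senescent cells, for example, are commonly recognised by a stain that requires a lysosomal enzyme. After a pulse of bafilomycin, they can remain enlarged and keep their arrest markers yet scarcely stain. The drug probably leaves the enzyme impaired, and the cells appear to have been eliminated.

Soil decomposition is often inferred from carbon dioxide released from native organic matter. Adding glucose can reduce this release while increasing ammonium production, possibly because microbes switch fuels but continue extracting nitrogen. In each example, an intermediate step can change independently of the process being followed.

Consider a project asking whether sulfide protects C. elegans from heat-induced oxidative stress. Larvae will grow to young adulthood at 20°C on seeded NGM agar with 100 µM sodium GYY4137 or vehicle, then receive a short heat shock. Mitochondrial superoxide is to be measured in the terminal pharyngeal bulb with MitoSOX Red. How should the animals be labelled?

This measurement also has an intermediate step, the uptake of usable probe, and anything that cuts its supply lowers the reading. The donor matches bafilomycin or glucose, and the probe matches the enzyme or microbial respiration. A shortage would be mistaken for protection against heat.

Analogy cannot identify which donors interfere. Sparse observations indicate that 100 µM GYY4137 can quench 10 µM MitoSOX in the same agar. Washing does not rescue the senescence stain, but this interference occurs on the plate, so separation is worth piloting.

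First compare dye with and without donor, using worm-free plates and superoxide-generating buffer. Treat and heat the worms without dye, wash them three times in M9, and stain briefly in darkness on donor-free 10 µM MitoSOX plates. Allow an hour on plain seeded plates before imaging. To check carryover, dip control worms in donor just before washing. They should stain like vehicle worms.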